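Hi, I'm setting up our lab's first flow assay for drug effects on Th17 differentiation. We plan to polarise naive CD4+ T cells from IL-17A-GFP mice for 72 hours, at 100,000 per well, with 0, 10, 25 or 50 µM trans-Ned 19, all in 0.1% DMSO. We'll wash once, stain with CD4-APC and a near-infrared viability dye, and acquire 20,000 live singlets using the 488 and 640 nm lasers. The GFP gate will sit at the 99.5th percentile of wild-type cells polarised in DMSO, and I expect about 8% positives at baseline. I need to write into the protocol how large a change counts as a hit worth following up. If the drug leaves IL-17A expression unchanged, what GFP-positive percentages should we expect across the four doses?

The obvious expectation is 8% at every dose. However, a gate set on DMSO-treated wild-type cells only transfers to treated wells if the drug leaves background fluorescence alone. Ned 19 is itself fluorescent and labels acidic organelles, so after 72 hours at up to 50 µM, one wash may leave plenty inside the cells.

Your lasers offer some protection, because Ned 19 is excited mainly in the ultraviolet and emits mainly in the blue. Excitation at 488 nm should be weak, but a heavy intracellular load could still register, and prolonged lysosomal disturbance could raise the cells' own green autofluorescence. Nothing in your design distinguishes either from GFP.

A modest shift would matter because the gate sits on the tail of the negative population. For illustration, if the share of negatives crossing it rose from 0.5% to 5%, you would gain roughly 92 × (0.05 − 0.005) ≈ 4 percentage points with no change in IL-17A. That would look like induction, or could hide inhibition.

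The other explanations are less troubling. DMSO is matched, dead cells and doublets are excluded, and APC and the near-infrared dye should contribute negligibly to the GFP channel. Counting error is only √(0.08 × 0.92 / 20,000) ≈ 0.0019, or 0.19 points, so variation between cultures will probably dominate.

I would therefore expect about 8% in vehicle and either similar values or a dose-dependent rise at 10, 25 and 50 µM. Nearly flat is my best guess, but I am not sure enough to make it your null, and the size of any rise cannot be predicted from these details.

Polarise wild-type cells at all four doses, process them identically, and set each dose's gate at its own wild-type 99.5th percentile. Unchanged expression should then read near 8% throughout, unless added background obscures dim positives. Provisionally, define a hit as a change from vehicle of at least 2 points (2/8 = 25%) using those matched gates, with a paired 95% confidence interval excluding zero across at least three independent mice.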